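If one part of a specimen survives processing well, what does that say about the rest? In muscle embedded in paraffin, collagen keeps almost its native repeat distance, as measured by X-ray scattering. Yet the contractile filaments in the same block draw together, losing about a third of their spacing.

The terminals of certain fruit fly clock neurons give a similar warning. After fixation their branches look convincingly intact, but the fine protrusions that they bear in life are gone, probably because slender membranes are hard to stabilise. The mechanisms may differ, but in both cases a durable feature gives false reassurance about a fragile one.

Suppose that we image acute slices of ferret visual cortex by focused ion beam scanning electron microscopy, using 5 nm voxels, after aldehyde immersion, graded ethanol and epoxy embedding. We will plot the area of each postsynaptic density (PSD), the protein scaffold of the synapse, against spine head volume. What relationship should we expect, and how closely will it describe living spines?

Expect larger heads to bear larger PSDs. However, the PSD may endure as collagen and axon branches do, while the water-rich head contracts like the filament lattice. The correlation could remain excellent while the line became too steep, assigning too much synapse to each volume. Unlike a vanished protrusion, though, a shrunken head is still there to be rescaled.

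Immersion-fixed, dehydrated mouse cortical slices can show heads with nearly half their volume missing relative to high-pressure-frozen tissue, and PSDs of normal size. Laboratories differ on this, and ferret tissue may differ too. Prepare high-pressure-frozen, freeze-substituted pieces from the same animals, and compare each structure in roughly 300 profiles per method. Start from ×1.22 for head diameter, ×1.81 for head volume and ×1 for PSDs, accepting a factor only if the rescaled and frozen distributions overlap throughout.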